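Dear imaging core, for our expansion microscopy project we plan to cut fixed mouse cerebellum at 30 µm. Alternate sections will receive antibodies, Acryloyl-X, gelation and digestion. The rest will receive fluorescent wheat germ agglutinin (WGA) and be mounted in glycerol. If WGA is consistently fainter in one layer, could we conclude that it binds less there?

Yes, given matched imaging and background subtraction. A faint probe in a project involving digestion does invite caution, because poorly tethered material can leave and be mistaken for material that was never there. WGA can suffer this in expansion gels, probably because it has few lysines for anchoring. Findings are mixed across labs, so anyone expanding it should check retention.

That loss, however, requires the stained tissue to be gelled and digested. Your WGA sections go straight into glycerol, where ordinary fluorescent WGA works well. You have no need of biotinylated WGA and a gel-linked streptavidin. Stain, wash and mount as planned, and compare layers at the same depth and settings.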